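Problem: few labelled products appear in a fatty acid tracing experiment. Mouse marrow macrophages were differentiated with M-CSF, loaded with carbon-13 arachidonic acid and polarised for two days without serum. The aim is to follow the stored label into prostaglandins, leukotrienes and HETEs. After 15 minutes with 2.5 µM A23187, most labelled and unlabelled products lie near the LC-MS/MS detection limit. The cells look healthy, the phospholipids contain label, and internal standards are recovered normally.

Switch the trigger to ready-made, sterile-filtered Staphylococcus aureus-conditioned medium at 1% v/v, and incubate for 3 hours at 37 °C in PBS containing 1 mM calcium chloride. Short ionophore exposure can produce little mediator in this cell type, however well the label was incorporated. The bacterial filtrate usually drives considerably more synthesis through cyclooxygenase and the 5-, 12- and 15-lipoxygenases. Reports are inconsistent across laboratories, so before spending more tracer, confirm in unlabelled cultures that viability holds and protein-normalised products exceed those of wells given 1% uninoculated broth.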